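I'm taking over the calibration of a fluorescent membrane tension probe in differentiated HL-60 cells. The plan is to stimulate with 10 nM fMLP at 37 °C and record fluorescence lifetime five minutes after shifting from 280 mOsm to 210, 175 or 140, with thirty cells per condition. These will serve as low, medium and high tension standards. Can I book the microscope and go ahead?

The standards are labelled by what we do to them, and nothing establishes what state they reach. When a system offsets small disturbances, several different inputs can produce much the same internal condition. All three of my dilutions could fall in that range. I might then discard a good probe for giving a flat curve, or calibrate some other osmotic effect as though it were tension.

So it isn't ready. In stimulated HL-60 cells, tether force can stay near its starting value of about 38 pN even at 140 mOsm, with polarity intact. It takes something stronger, such as 70 mOsm, to raise force and abolish the leading edge. Why is unproven, and since other labs get mixed results, I need to test our culture.

I'll extend the series through 105 to 70 mOsm, the last needing three volumes of water, with fMLP and probe concentrations fixed. Persistent fronts will hint at buffering. I'll measure AFM tether forces in the same cells before and after dilution, and count a condition as a raised-tension standard only if force reproducibly increases.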